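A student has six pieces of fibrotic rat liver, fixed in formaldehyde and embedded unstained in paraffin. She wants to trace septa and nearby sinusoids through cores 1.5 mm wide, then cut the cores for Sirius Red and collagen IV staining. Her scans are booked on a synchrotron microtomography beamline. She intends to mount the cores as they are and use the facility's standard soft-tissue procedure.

**Question 1. When does liver need a different preparation for micro-CT?**

The need arises on laboratory scanners, whose limited flux and coherence can leave the small density difference between tissue and wax buried in noise. Even there, one first tries paraffin with slim cores, lengthy exposures, drift correction and phase retrieval, because cellular detail is sometimes attainable. If that fails, fixed, unstained liver can be freeze-dried so that air outlines its microanatomy, and later rehydrated and embedded for H&E and immunostaining. That fallback has only modest evidence behind it. It largely preserves architecture, but can reduce a piece to around 30% of its volume, or two-thirds of its length.

**Question 2. Should this student change her plan?**

No, she should keep it, because she is scanning at a synchrotron. Its bright, coherent beam provides phase contrast at boundaries between tissue and wax, so the weakness of a laboratory source is absent. Drying would add labour and shrinkage with no evident need, and her paraffin cores are already suited to sectioning.

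**Question 3. How should she carry out the work?**

1. She mounts each core rigidly so that it cannot move during rotation.
2. With the beamline staff, she chooses energy, exposure and detector distance, and a voxel size that puts several voxels across a sinusoid.
3. She scans the first core and reconstructs it with the facility's usual phase retrieval.
4. She confirms that septa and sinusoids can be followed from slice to slice. Experience with paraffin differs from one facility to another, so this ordinary check is worth making.
5. She scans the other five cores with those settings.
6. She sections the cores and performs both stains with her normal controls.
7. She matches slides to volumes using vessels as landmarks, allows for cutting distortion, and verifies that the septa she traced agree with the stained collagen.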